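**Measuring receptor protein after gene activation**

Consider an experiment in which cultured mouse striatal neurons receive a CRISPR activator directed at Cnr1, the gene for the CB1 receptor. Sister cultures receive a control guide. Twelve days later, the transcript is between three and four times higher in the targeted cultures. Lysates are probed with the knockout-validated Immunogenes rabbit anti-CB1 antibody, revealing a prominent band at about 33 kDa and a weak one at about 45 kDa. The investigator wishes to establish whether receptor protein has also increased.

A knockout establishes that a band depends on a gene. Whether that band grows with additional transcription is a separate question. In this system, the weak ~45 kDa band can be expected to strengthen about two- to fivefold, while the prominent ~33 kDa band remains near its control level.

Measuring the prominent band therefore makes successful activation look like failure. Pooling the bands also understates the response. If the responsive band supplies a fraction f of the control signal and rises F-fold, the pooled signal changes by 1 + f(F − 1). A band that supplies one tenth of the signal and quadruples lifts the total only 1.3-fold.

The analysis should proceed band by band.

1. **Designate the readout in advance.** For this antibody, use the ~45 kDa band. This choice has the greatest effect on the conclusion.
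2. **Find each band's linear range.** Blot serial dilutions of lysate, taking separate exposures if necessary. A saturated band can appear constant even when it has changed.
3. **Compute two fold changes.** Subtract background, normalize each band for loading, and divide by the mean normalized signal of the same band in controls. Report both, including an unchanged one.
4. **Compare with the transcript.** Look for agreement in direction, since protein need not rise in proportion to mRNA.
5. **Obtain independent support.** Use another antibody, such as Cayman anti-CB1, or test whether an agonist suppresses synaptic transmission more strongly.

Evidence for this pattern is limited and laboratories differ in their findings, so investigators should confirm it in their own cultures. Bands should be labeled by apparent mass because their identities are unresolved, although glycosylation and alternative splicing are possible explanations. With another antibody, protein or species, identify the responsive band in a pilot and confirm it in fresh samples. It need not be the heavier or weaker one.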